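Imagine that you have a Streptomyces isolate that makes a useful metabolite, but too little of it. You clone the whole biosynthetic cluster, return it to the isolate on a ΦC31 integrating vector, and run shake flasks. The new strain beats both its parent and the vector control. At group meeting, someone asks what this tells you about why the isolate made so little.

Most of us would answer that it needed more copies. But you also gave the cluster a new address. Native clusters often sit in the chromosome arms, and the main ΦC31 site is in the core. Moving a single copy can raise titer severalfold, as much as having two, or it can do nothing. So the strain you most need has just one copy, at the new address.

First, delete the native cluster and show that production ends. Where possible, take out everything the construct carries, or you will duplicate the remaining regulatory and resistance genes.

Second, put the construct into both the mutant and the parent. It should come from that parent, or be sequenced to rule out differences.

Third, count and locate the copies, using pulsed-field gels with Southern blots and junction sequencing. These vectors sometimes enter secondary sites.

Fourth, ferment several independent clones of each kind with the parent and vector control. Compare whole distributions, because picking winners exaggerates gains.

Fifth comes the decisive calculation. Write E for the empty-vector titer, R for the relocated copy and D for two copies. Then D − E = (R − E) + (D − R). The first term is what moving buys you, and the second is what the native copy adds. When R equals E and D is higher, you have support for dosage. When R reaches D, moving is sufficient, although both strains might be short of precursor. Anything between suggests a share for each.

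Sixth, follow biosynthetic, regulatory and resistance transcripts over time. Both explanations predict higher expression, so this cannot replace step five.

The evidence for position effects in native producers is thin, and laboratories get different answers, so check each strain yourself. If you only want more product, the distinction hardly matters. If you want to name the cause, you need this comparison.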